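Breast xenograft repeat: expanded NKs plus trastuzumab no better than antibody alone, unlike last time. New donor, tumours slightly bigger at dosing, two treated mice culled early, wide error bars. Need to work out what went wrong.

My best bet is that larger tumours and lost mice obscured any benefit, so this may be inconclusive. I'll plot individual growth curves against starting volume and check whether trastuzumab alone left room for improvement. I also need the cull reasons: tumour burden suggests late dosing, immediate collapse suggests cell clumps, and later wasting suggests T cell contamination. In irradiated IL-15 mice, weight loss within 48 hours could mean this donor's cells arrived too activated. Two final days without cytokines may prevent that, but results vary between labs, so I'd pilot it.

The donor is my next suspect. The quickest test is both donors side by side against the tumour line, with and without trastuzumab, checking viability, CD16, CD3 and target HER2. Weak antibody-dependent killing means changing donor.

For the repeat, I'll randomise at 50 to 100 cubic millimetres, match cytokine support, size groups from this run's variance and confirm NK persistence in blood. Including the original donor, if banked, will separate donor from setup.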